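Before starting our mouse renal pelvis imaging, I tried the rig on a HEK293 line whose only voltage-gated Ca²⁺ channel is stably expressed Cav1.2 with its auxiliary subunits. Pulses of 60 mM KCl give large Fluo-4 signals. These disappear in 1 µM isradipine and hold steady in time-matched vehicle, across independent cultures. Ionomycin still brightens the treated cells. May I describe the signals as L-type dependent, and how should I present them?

Yes, you may. A lone dihydropyridine becomes ambiguous in tissue such as renal pelvis, where relatively resistant Cav1.3 might sustain activity and isradipine might silence it partly through T-type channels. That calls for several drugs across concentrations, including a selective T-type blocker. Your cells have only Cav1.2, so neither complication applies.

Go ahead with the ordinary analysis. Subtract background, calculate peak ΔF/F₀, and express each treated response as a percentage of its own predrug response. Plot culture averages beside vehicle, and report that the evoked signal depends on L-type channels.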